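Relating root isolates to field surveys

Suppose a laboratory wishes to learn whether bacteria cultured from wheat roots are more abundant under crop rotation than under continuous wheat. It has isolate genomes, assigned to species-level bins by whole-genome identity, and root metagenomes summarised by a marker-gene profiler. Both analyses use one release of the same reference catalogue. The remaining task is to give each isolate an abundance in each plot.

Matching rows by name assumes that two different classification rules put a genome in the same place. Among human gut isolates this can fail consistently, producing false absences or abundances that belong to another bin. The evidence is confined to one profiler database, and the cause is unresolved. Whether root bacteria are affected must be checked locally.

The check consists of showing the profiler reads of known origin. Select several genomes at random from every bin, together with all unassigned genomes, and simulate a separate read set for each. Three to five per bin at tenfold coverage is a reasonable but untested beginning. Process them with the field samples' exact software, database and parameters.

A workable rule, whose downstream value remains unproven, is to preserve agreeing names and adopt any alternative returned by all sampled members. Split bins call first for profiling every member and screening for contamination. Unassigned genomes receive whatever label the profiler supplies, and are excluded if it supplies none.

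The resulting labels predict profiler output without proving species membership. Keep the whole-genome assignments for taxonomy, and use the profiler's labels to retrieve plot abundances.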